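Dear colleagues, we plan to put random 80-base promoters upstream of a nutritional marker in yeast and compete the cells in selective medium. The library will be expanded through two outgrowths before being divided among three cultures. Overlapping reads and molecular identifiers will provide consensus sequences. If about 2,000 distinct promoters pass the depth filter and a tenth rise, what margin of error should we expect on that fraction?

Miscalled bases are the obvious worry, but your consensus reads should deal with most of those. We're more interested in the expansion that precedes the count. Reproduction introduces real changes, so a collection can gain distinct members without gaining independent ones.

In bacterial libraries of random peptides, close relatives pass depth filters, recur across replicates, and can gather a fifth of the data into one family. For your promoters this is only a suspicion. If it applies, the textbook 95% margin of about 1.3 percentage points will be too small. A strong promoter with many variants would also make activity look commoner than it is, while a dead one would make it look rarer.

We can settle this from the sequences. We'll plot all pairwise mismatch counts, which should centre near 60 for unrelated inserts with equal base frequencies. A separate peak near zero would indicate relatives. We'll then cluster by single linkage, using a cutoff at which the grouping is stable. If every promoter stands alone, the textbook margin holds. If not, we'll keep the most precisely measured promoter in each family, and calculate the fraction and its margin from the number of families.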